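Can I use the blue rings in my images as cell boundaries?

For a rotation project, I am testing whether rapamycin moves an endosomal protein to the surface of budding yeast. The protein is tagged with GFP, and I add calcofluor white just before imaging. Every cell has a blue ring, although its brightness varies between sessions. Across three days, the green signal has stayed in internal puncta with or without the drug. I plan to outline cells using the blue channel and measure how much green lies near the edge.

You can use them as planned. A blue ring of variable strength would be worrying if it came from an mTagBFP2 fusion. In budding yeast, that tag can give internal proteins a false plasma membrane signal in some experiments, and you would need to reproduce the ring with another fluorescent protein before claiming movement.

Your blue signal comes from calcofluor white, which binds the cell wall and is supposed to outline cells. Its brightness can vary with staining time and dye concentration. Your protein is reported by GFP, so the blue ring gives you no reason to retag it.

Segment cells in a central section, and define a narrow band just inside the wall. After subtracting background, divide the green intensity in that band by the green intensity of the whole cell. Use stained, untagged cells to check that calcofluor contributes no green signal. Then compare drug and vehicle within each day. If the values are similar, report that you detected no movement of the GFP fusion to the periphery under these conditions.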